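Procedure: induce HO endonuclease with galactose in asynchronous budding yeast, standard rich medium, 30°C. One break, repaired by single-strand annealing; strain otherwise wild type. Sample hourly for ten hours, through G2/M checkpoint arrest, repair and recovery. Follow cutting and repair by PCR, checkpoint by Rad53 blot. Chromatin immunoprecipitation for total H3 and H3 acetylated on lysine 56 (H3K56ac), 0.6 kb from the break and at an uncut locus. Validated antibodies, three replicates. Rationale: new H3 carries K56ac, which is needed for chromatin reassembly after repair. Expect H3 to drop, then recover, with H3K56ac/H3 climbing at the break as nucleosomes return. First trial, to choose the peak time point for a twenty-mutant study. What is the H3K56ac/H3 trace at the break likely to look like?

Cutting and repair are monitored, the antibodies are validated, and dividing by H3 allows for nucleosome loss. The ratio will be noisy when H3 is lowest, but that should ease as nucleosomes return. Annealing deletes the DNA between the repeats, however, so the 0.6 kb amplicon reports reassembly only if it lies in retained sequence.

The larger question is whether new H3 stays distinguishable from its surroundings. The rationale requires K56ac at deposition, whereas ChIP measures what remains at sampling. These cells start asynchronous, accumulate in G2/M and then divide again, and that shift itself changes K56ac. The mark is deposited throughout the genome in S phase and removed in G2/M by Hst3 and Hst4, both of which this strain retains.

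Checkpoint signalling lowers Hst3, which might protect the mark. But it would also preserve replication-derived K56ac elsewhere, raising the uncut locus and reducing the contrast. Moreover, reassembly accompanies checkpoint shutoff, when that protection should fade. Because cells finish repair over hours, only a small fraction may carry freshly acetylated nucleosomes in any sample. H3 recovery accumulates across the population, while a short-lived mark does not. Renewed S phase could then produce a late rise unrelated to repair.

I therefore expect H3 to fall and recover, but H3K56ac/H3 at the break to show little or no distinct repair peak, with broad changes largely shared by the uncut locus. A modest local excess is possible, and its absence would not refute a role in reassembly.

I would confirm that the amplicon survives repair and add a pilot arm with nicotinamide to inhibit the deacetylases, judging it against its own uncut locus because background will rise too. Unless a reproducible break-specific excess appears, the twenty-mutant study should be timed and scored by H3 recovery.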